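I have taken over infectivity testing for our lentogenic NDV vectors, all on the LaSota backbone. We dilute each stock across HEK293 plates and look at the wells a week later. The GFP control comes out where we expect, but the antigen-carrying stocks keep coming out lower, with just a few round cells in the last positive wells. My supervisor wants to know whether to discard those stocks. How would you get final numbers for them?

Keep the stocks until you have retested them on adherent Vero cells in serum-free VP-SFM. Those few round cells suggest that other infected wells are passing as negative. How visible infection becomes depends on construct and medium, so your GFP control cannot vouch for the others. Missing just two or three wells in an eight-replicate, tenfold series roughly halves the answer. Avoid switching to DF-1, which can look untouched.

On day −1, dispense 15,000 Vero cells into each well in 100 µL of VP-SFM plus glutamine. On day 0, remove it and add 100 µL of your serial dilutions with TPCK-trypsin at 1 µg/mL. Put that trypsin in the mocks too, and incubate at 37°C.

On days 4 and 7, look for rounded cells gathered into aggregates, or a disrupted cell sheet, beyond anything in the mocks. Train your eye on a known positive of the same antigen construct, whose clumps may be modest.

Find the most dilute row that is entirely positive, and call the log10 of its reciprocal x. Add its positive fraction to those of all later rows to get S. With d as the log10 dilution factor and V as the mL inoculated, log10(TCID50/mL) = x + d(S − 0.5) − log10(V).

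For a second opinion, follow scoring with 100 µL per well of 1:10 Alamar blue in PBS. Four hours later, measure A570 minus A600. Infected wells remain blue and fall low, so draw your threshold under the lowest mock.

The data favoring Vero are slim, so measure your own gap. Run one stock of each construct on three plates per cell and medium pairing, expecting scatter of about 35%. Adopt whichever gives the earliest clear signs and highest titer with sound mocks. A stock that remains low there may really be weak. Test antigen expression separately, as cell damage cannot establish it.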